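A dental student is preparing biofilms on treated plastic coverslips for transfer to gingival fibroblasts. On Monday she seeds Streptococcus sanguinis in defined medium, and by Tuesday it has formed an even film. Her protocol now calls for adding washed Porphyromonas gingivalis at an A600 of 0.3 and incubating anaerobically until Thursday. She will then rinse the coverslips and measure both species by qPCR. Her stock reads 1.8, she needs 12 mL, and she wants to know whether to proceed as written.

Counts from such coverslips arise as newly added cells join an existing community and remain with it through rinsing.

**Question 1. When would an inoculum of 0.3 be a concern?**

It would matter if P. gingivalis had to build a multi-day biofilm alone on bare plastic. Limited observations suggest that dense seeding can reduce or prevent biofilm formation there, so one starts at 0.01 and tries fewer cells first when attachment is poor.

**Question 2. Does that concern apply on Tuesday?**

It does not, because a day-old streptococcal biofilm already covers the plastic. Adding P. gingivalis at 0.3 is a workable approach for that surface, and the low density used for monocultures does not automatically transfer. She should follow her protocol.

**Question 3. What should she prepare, and how should she read the result?**

She needs 0.3 × 12 ÷ 1.8 = 2 mL of stock, plus 10 mL of medium. On Thursday she should expect P. gingivalis to be a small minority, on the order of a few percent, which is no sign of failure. Her qPCR totals will include dead cells and extracellular DNA.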